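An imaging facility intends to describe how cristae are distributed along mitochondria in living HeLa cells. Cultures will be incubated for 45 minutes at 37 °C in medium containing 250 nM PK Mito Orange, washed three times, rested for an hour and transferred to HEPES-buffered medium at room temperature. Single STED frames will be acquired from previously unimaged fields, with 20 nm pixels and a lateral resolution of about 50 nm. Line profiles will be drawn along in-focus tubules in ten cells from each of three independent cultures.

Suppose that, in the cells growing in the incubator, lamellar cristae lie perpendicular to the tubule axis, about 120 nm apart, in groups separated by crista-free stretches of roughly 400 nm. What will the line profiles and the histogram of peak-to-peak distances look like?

We can start with the dye, which accumulates in polarised mitochondria and labels the inner membrane. Washing and resting remove free dye and much of the background, while the mitochondrial signal remains. Cristae seen edge-on stack plenty of membrane along the optical axis and appear as bright stripes. The boundary membrane also stains, so gaps will be dim rather than black.

Could the structure change before we record it? Cooling slows membrane dynamics, but a short spell in buffered medium should neither collapse the potential nor reorganise the cristae. Light can cause swelling, but that mainly builds over repeated frames, and we take the first. Each tubule is also crossed quickly enough that movement should cause only modest blur.

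Next, the optics merge the two membranes of each crista into one peak. Neighbouring cristae at 120 nm are more than two resolution widths and six pixels apart, so we separate them comfortably. We will lose a few unusually close or tilted ones, adding occasional distances near 240 nm, but too few to move the mode or mimic the regular long gaps.

We should therefore see essentially the arrangement present in the incubator. Profiles will show runs of peaks, each roughly 50 to 70 nm wide and about 120 nm apart, interrupted by low stretches of about 400 nm. The histogram will have a dominant mode near 120 nm and a smaller, broader shoulder or second mode around 400 to 500 nm, smaller because each group contributes several short intervals but only one gap.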